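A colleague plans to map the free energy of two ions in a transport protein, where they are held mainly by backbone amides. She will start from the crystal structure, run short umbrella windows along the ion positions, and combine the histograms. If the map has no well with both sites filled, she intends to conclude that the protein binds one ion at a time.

An ion map can depend on a side chain's rotamer even when that residue binds through its backbone. In CLC-ec1 simulations, a two-ion well appears with F357 χ1 held near −160°, but not near −70° or free in short windows. Her plan would hide any such dependence by blending whichever rotamers turn up. She should restart windows from each rotamer, torsion free, and repeat one with new velocities. If mean ion forces differ more between rotamers than between repeats, she should compute one restrained map per rotamer and torsional profiles at each occupancy, then weight the rotamers before counting ions.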